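A selection rule modeled on familiar successes rejects the unfamiliar ones, and its survivors then appear to vindicate it.

Consider choosing cell clones that express added CRY1, a repressor of its own production. Keeping only those with more protein seems safe, but functional clones can have less, possibly because feedback removes native CRY1 and its stabilizing partners. Measuring target repression reveals their worth.

Or consider choosing receptor models for virtual drug screening. Requiring the ligand to sit as it does in the crystal can exclude the best performer, whose pocket possibly fits other compounds better. Each family of models needs its own test against known drugs and decoys.

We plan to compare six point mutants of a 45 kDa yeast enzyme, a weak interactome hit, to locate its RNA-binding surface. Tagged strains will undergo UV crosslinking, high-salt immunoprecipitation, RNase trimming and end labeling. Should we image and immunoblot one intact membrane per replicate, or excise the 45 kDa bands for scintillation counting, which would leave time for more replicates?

Excision selects by mass, as those screens select by abundance or pose. The overlooked performer would be a minor form that binds RNA but migrates outside the slice. How often this occurs is unknown. If it occurs here, a mutation that abolishes its binding could appear harmless.

Use intact membranes, with untagged and no-UV controls. Expose the tag blot long enough to find minor species, and align them with the radioactivity. For every mutant, divide each species' background-subtracted label by its own unsaturated tag signal, which separates having less of a form from labeling it less. Even a blank main band may bind, because signal also depends on labeling efficiency.

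Bands need one further test, because proteases can create them after lysis, in no-UV samples too. Before assigning binding to a subpopulation, particularly a fast-running one, establish that it neither builds up during lysate incubation nor declines with protease inhibitors.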